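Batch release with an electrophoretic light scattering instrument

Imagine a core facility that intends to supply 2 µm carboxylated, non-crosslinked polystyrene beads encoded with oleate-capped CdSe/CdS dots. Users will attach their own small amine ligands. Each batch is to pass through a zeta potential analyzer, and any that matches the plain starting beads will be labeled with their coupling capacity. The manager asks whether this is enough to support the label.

The analyzer responds to electrokinetic charge, whereas the label promises chemical reactivity. In these beads, dot loading removes about one-third to two-thirds of small-amine capacity, and capacity can drop with no shift in zeta potential. Adding a titrator would not help, since the acid total climbs after loading.

A suitable release test binds a reporter to the encoded beads and then recovers it for measurement. For routine work, stain a sample with 3.2 mM toluidine blue at pH 8 for 20 minutes. Wash off free dye, desorb for 30 minutes in 1% SDS, and read the bead-free liquid at 632 nm, diluting as needed. Dry and weigh the recovered beads. With ε = 50,000 M⁻¹cm⁻¹ and a 1 cm path:

Capacity (nmol/mg) = 20 × absorbance × dilution factor × extract volume (mL) ÷ dry mass (mg).

The dye gives values about a third below those of the covalent reporter N-APPA, but puts batches in the same order. The facility should label every batch with its own toluidine blue value and name the assay used.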